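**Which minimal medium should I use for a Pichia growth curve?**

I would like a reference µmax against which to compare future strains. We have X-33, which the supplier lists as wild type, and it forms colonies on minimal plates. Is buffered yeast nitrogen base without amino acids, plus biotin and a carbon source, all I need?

Put histidine in too, in the starter as well as the measured culture. Colonies only show that growth is possible. X-33 carries a partly functional His4 variant, C557G, so your recipe risks giving too low a µmax.

Try 40 mg/L L-histidine with 5 g/L glucose, take hourly readings, and fit the straight portion of ln(OD) versus time. Confirm that 80 mg/L is no faster.

If your reference must be truly wild type, order Y-11430 (CBS7435). Whatever the catalogue says, X-33 has upwards of 70 further mutations from its parent, GS115.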